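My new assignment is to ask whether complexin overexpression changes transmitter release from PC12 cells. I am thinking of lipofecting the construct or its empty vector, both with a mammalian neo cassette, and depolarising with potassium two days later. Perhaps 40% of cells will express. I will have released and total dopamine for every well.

Each dopamine value sums the output of all the cells in a well, and most of mine will have no added complexin. I could easily miss an effect.

For electroporated RBL-2H3 cells there is a remedy: a day of G418 moves the expressing share from roughly 50% to 90% and can uncover a secretion phenotype. Killing untransfected cells is the likeliest reason, though each survivor might also express more. I am changing both the line and the delivery method, so I have to check that it helps here.

I'll at least double my cells and set up four groups, with construct and vector each selected and unselected. The selected pair will get a trial dose of 0.6 mg/ml between hours 24 and 48. Then I'll count live cells, score construct expression, and measure basal and evoked release in replicate from equal numbers.

Little enrichment will mean titrating G418 or improving lipofection before I accept a flat result. If the unselected pair differs clearly, I'll skip the drug. If only the selected pair does, I'll keep it.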